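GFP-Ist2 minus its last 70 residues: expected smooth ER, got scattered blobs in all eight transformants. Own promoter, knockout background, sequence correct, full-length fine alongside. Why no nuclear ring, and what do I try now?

My best bet is that the truncated protein is aggregating, leaving too little diffuse signal for a ring. Those 70 residues bind the plasma membrane, and Ist2's long disordered tail seems to need anchoring at both ends, even at native expression. This may not hold for every tag or strain, so check it by adding a prenylation anchor, such as the Ras2 C terminus, to your truncation. Restored cortical patches would implicate the free tail. Next likeliest is that it leaves the ER for the Golgi or endosomes. Eight matching transformants point to the construct's own behavior, so don't count on dimmer ones helping.

Image log-phase cells with Sec63-mCherry or mCherry-HDEL, taking z-stacks and one exposure that saturates the blobs to reveal any faint ring. Blobs on normal ER suggest clustering, while blobs that also concentrate the marker suggest distorted ER. If they lie off the ER, compare with FM4-64 and a red Sec7. An anti-GFP western showing lots of free GFP would support vacuolar turnover.

Switch to monomeric GFP (A206K) if you haven't already, since dimerization can worsen clustering. Smaller deletions or neutralizing the terminal basic cluster may give blobs too if they free the tail.

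Prenylation restores tethering, so to move Osh6 to the general ER, try grafting its binding region (704 to 761) onto a well-behaved ER protein, about 40 residues from the membrane. That design is untested, so pilot a few and check for a ring and Osh6 recruitment. Avoid attributing phenotypes to lost tethering until a version distributes evenly.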